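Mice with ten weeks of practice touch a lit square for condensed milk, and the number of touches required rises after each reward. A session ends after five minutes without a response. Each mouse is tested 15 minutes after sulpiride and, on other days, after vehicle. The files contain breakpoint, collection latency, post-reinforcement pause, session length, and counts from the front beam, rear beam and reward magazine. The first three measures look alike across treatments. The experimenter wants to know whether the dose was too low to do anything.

A verdict of "no effect" would confuse preserved task performance with an unaffected mouse. The right analysis follows from how each number is produced.

1. Breakpoint is the last requirement completed through practised touching. Collection latency times a practised trip to the magazine, and the pause times the return to work. All three sample trained behaviour, so if that behaviour resists weak dopamine blockade, all three can stay flat together.

2. Beam counts also include wandering and exploration, which can decline at lower exposure. They therefore need their own prediction: with marginal exposure, expect activity to fall even while the task measures hold. A loss of roughly a quarter could go unnoticed in the latencies.

3. A count equals a rate multiplied by time, and the mouse sets the time by quitting. For each zone and session, calculate rate = count / session minutes.

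4. Mice differ in their usual activity. For each mouse, calculate change = drug rate − vehicle rate, using vehicle sessions from this experiment because baselines drift. Estimate the mean change and its confidence interval.

5. Work at the screen contributes heavily to front counts, so keep the zones apart. A fall confined to the front suggests altered engagement. A fall at the front, rear and magazine suggests general motor suppression, in which case any later drop in breakpoint cannot be assigned to motivation alone.

6. If rates fall while breakpoint holds, treat the dose as active. Sulpiride enters the brain poorly, so pilot a longer delay, such as 40 minutes, before giving more.

7. Check the interpretation with a second antagonist at the same receptor, with its own vehicle sessions.

The premise that training protects responding is plausible but unproven, and the ordering can change with dose and delay. Measure both kinds of behaviour for each regimen. Reduced activity alone also does not establish that the drug acted in the brain.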